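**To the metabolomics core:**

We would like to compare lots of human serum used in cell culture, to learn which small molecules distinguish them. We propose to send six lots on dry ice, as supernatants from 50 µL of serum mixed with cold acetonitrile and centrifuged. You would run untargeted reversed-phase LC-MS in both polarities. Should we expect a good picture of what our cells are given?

**Reply:**

Only a partial one, because your cells receive whole serum and we would receive what survives a cleanup. Such steps often remove wanted material that is caught up in the unwanted. People harvesting bacteria from seawater, for instance, can lose many to a prefilter intended for far larger plankton, probably because its fibres snag small cells too.

Your equivalent is the precipitated protein, which probably carries down hydrophobic metabolites bound to it. Expect fainter and less repeatable peaks than you could have. Two lots might seem alike while differing in compounds that the proteins deliver to your cultures.

Please bring the serum to 1% (v/v) formic acid before the acetonitrile goes in. Signals rise in both polarities, with better repeatability mostly on the positive side. Add 5.6 µL of 10% aqueous acid, vortex for 30 seconds, then add 220 µL of solvent, chill and spin. Don't reduce the dose, and don't leave it to us, since acidifying your extracts here won't retrieve the signal. Some amino acids, including glutamine, can read lower this way, so check those separately if they matter.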